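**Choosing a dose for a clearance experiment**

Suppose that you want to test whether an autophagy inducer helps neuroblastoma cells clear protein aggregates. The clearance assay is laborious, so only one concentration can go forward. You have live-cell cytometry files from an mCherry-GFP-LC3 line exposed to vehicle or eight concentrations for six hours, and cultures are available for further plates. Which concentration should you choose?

Choose by degradation, since the dose that forms the most autolysosomes may not increase digestion. GFP/mCherry can conceal the best dose because early mCherry loss can nearly match GFP loss.

Dose cells expressing mCherry-GFP without LC3 identically. For each colour, calculate 1 − [(treated/vehicle) in LC3 cells ÷ (treated/vehicle) in control cells], using same-plate medians. The green score measures autolysosome formation, and the red score measures degradation. Advance a dose at which both exceed vehicle variation.

Early red loss is not seen in every laboratory, so check yours by following starvation over time, with and without bafilomycin A1.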